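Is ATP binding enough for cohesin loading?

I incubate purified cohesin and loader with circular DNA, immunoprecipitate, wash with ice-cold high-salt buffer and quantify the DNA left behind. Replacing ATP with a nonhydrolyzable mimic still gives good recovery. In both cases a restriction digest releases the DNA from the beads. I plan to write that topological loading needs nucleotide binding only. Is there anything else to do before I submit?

Best answer: Yes, test whether the signal survives an hour in warm, concentrated salt. Without hydrolysis, DNA can sit in a channel between Smc3 and the loader, outside the main ring. Cold salt breaks the electrostatic grip but leaves this channel shut. Circles stay and cut DNA escapes, so this intermediate passes both your tests.

Quench in cold buffer with 750 mM NaCl, capture at 4°C, and wash cold, once at 750 mM and three times at 500 mM. None of these or later buffers should contain nucleotide or mimic. Divide every sample equally in high salt, keeping one portion on ice and the other at 32°C for 60 minutes. Collect the supernatants, repeat a cold salt wash, rinse at about 100 mM and elute.

Report loading as 2 × warm-retained DNA / input, beside a no-nucleotide control. The iced portion measures total salt-resistant entrapment. Expect the ATP signal to largely persist while the mimic signal approaches background. Check that released DNA is intact and cohesin remains captured. These conditions come from fission yeast proteins, so run a time course on your preparation.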